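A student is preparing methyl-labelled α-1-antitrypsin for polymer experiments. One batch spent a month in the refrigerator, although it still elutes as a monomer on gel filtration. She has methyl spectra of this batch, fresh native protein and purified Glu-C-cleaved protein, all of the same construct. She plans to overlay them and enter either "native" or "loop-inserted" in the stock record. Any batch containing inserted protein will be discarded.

**Question 1. When does the enzyme used to make a cleaved reference affect the conclusion, and does it here?**

It matters when small shift differences between a polymer and the reference are interpreted as contacts or strain. Glu-C cuts at P5–P4, producing an inserted strand four residues short and moving methyl peaks near the base of sheet A by up to about 0.3 ppm. Such work calls for cleavage at P1–P1′ by chymotrypsin, despite the protein lost as covalent complex.

This student is only sorting a batch into native or inserted. Insertion changes peaks throughout the protein, and the Glu-C product shows that overall pattern clearly. Her reference is suitable, and she should go ahead.

**Question 2. How should she carry out the check?**

She should first confirm by SDS-PAGE that the reference is fully cleaved. Next, she should check that all three spectra share the same buffer, temperature and chemical shift referencing. She then overlays the fresh and cleaved spectra and picks several well-resolved peaks that clearly distinguish them. If she wants to rank assigned peaks by separation, she can use Δδ = √[ΔδH² + (ΔδC/4)²].

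Finally, she adds the stored batch to the overlay. If it shows only the fresh protein's pattern, she records it as native within the sensitivity of the spectrum. If it shows the inserted pattern, alone or alongside native peaks, she discards it.

**Question 3. Suppose the batch broadly matches the cleaved protein, but a few peaks are slightly displaced. Does she need another reference?**

She does not. The batch may have been nicked at a different position in the loop, for example, but it is still inserted and will still be discarded. She is drawing no structural conclusion from those offsets. A chymotrypsin digest would use up labelled protein without changing her decision.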